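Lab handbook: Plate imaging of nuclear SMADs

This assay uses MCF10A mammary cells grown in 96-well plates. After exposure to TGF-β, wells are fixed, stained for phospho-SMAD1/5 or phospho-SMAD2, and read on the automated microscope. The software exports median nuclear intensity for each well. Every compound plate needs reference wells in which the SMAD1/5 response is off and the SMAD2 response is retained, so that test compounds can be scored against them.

Most people first fill these wells with 1 µM LDN-193189. That abolishes BMP4-induced phosphorylation but only dims the TGF-β-induced signal, setting the assay's floor too high. Prepare the reference as follows.

1. Fix at the measured peak, usually around one hour, because natural decay can resemble inhibition.
2. Supplement 1 µM LDN-193189 with 0.125–0.25 µM SB-431542. This is the essential step, since mild TGFBR1 inhibition clears the remaining phospho-SMAD1/5 while largely sparing phospho-SMAD2.
3. Include unstimulated wells and TGF-β wells with vehicle, either drug, or 10 µM SB-431542. These define the range and each drug's contribution.
4. Run BMP4 with and without LDN-193189 to demonstrate that the stock works.
5. Convert normalized intensities to (inhibited − unstimulated) / (TGF-β alone − unstimulated), so that basal staining is excluded.
6. Keep the lowest SB-431542 dose at which the mixture scores near zero for SMAD1/5 and near one for SMAD2. Repeat this for each line, because the range comes from only a few mammary lines.
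7. Verify that JUNB remains inducible, and reduce SB-431542 otherwise, because its loss suggests SMAD3 inhibition.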